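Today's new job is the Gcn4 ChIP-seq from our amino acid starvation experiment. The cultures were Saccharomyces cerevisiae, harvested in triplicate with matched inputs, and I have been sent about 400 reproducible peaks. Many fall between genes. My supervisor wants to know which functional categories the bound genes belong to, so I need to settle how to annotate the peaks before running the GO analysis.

Would proximity mislead me? It can in human cells, where distant enhancers skip genes. There I would use enhancer-gene links and give unlinked peaks to the nearest gene. But this is budding yeast, whose activating sequences generally work within a few hundred bases of their targets, so there is no long-range map to add.

I will assign peaks to the nearest start site as usual, inspect both neighbors at divergent promoters, and test GO enrichment against the yeast gene background with false discovery rate control.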